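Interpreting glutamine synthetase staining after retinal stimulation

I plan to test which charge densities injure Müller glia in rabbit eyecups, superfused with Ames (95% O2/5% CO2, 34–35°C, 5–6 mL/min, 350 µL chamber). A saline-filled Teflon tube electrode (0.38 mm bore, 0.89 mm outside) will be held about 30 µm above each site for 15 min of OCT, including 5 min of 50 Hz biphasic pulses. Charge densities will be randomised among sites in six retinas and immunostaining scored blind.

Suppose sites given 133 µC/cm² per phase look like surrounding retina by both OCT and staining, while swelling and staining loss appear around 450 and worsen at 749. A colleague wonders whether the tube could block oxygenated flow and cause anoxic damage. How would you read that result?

Besides delivering current, the tube shelters a patch of retina from flow. A 0.89 mm tip only 30 µm above highly oxygen-demanding tissue could reduce local supply, even though the chamber exchanges roughly fifteen times a minute. However, the 133 µC/cm² sites experience the same tube, gap and 15 minutes, and remain normal by both readouts. Obstruction severe enough to cause the lesions by itself would have marked those sites too.

The saline filling could locally dilute the glucose, calcium and bicarbonate in Ames medium, and the Teflon rim could touch the surface during positioning. These exposures are also shared across randomised sites, so they cannot readily explain damage that increases with charge. Swollen retina might reach the rim and worsen a lesion, but only after stimulation had started the swelling.

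A subtler possibility is that stimulation raises oxygen demand while the tube limits supply. An unpulsed tube would not test this, although a wider gap with matched retinal current density could. Such an interaction might shift the threshold, but the injury would still depend on stimulation, and nothing here suggests that it dominates.

The result is best read as charge-dependent Müller cell injury, with the low-charge sites already answering the concern about anoxia from the tube alone. For this electrode geometry and five minutes at 50 Hz, detectable acute damage begins somewhere above 133 and by about 450 µC/cm² per phase, and is more severe at 749.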